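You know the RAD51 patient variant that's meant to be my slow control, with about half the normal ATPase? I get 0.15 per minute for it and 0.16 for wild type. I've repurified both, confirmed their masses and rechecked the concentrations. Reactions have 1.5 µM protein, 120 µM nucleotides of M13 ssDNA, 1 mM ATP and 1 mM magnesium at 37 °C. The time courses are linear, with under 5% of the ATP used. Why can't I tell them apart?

My best bet is too much DNA. On long ssDNA, wild-type human RAD51 ATPase peaks near three nucleotides per protomer and then declines. You are at 80, where it can fall to the rate of a slow variant. Repeat with 4.5 µM nucleotides. Your checks make another purification unlikely to help.

The optimum may vary with buffer, so titrate M13 for both proteins at 0, 1.5, 3, 4.5, 6, 9, 15, 45 and 120 µM nucleotides. A lower variant peak at the same ratio points to slower turnover, while a peak shifted toward more DNA suggests weaker binding or assembly.

Check whether the expected "half" means kcat, kcat/Km or a rate under one condition. Halved catalytic efficiency caused by a higher Km would be almost invisible at 1 mM ATP. To test that, hold DNA at the optimum and titrate ATP from about 5 µM to 1 mM, keeping consumption under 10%. Greater separation at low ATP points to a Km difference.

The next suspect is the buffer or DNA type. With equimolar ATP and magnesium, little magnesium is free, and both that and salt affect filament behavior. Compare the proteins side by side in the exact conditions your expected value applies to.

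If they still match, sequence the construct, since intact mass can miss some substitutions, and switch controls. K133R binds ATP but hydrolyzes it poorly, so it will also reveal how much of your signal is background ATPase.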